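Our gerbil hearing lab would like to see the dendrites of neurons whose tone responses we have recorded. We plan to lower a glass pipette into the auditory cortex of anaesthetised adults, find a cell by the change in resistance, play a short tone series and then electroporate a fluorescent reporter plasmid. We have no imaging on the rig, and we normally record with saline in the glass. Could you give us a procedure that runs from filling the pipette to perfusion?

The most important change is to fill the pipette with potassium gluconate internal solution. Saline seems natural because the tip stays outside the cell, but in blind plasmid electroporation in anaesthetised mice, saline and ACSF detect neurons and fail to label them. Internal solution gives labelled neurons there. Extracellular solutions do work in tadpoles, so treat saline as unproven in gerbils, however well it records your tone responses.

1. Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Keep every ingredient. Poor tolerance of disturbed ion gradients is one possible reason for the failure in mice, but conductivity, buffering or nucleotides could matter instead.

2. Add plasmid at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, then filter at 0.2 µm.

3. Take the following mouse settings as starting values. Enter the brain with a 3–6 MΩ pipette at about 150 mbar, then search at about 15 mbar and 2 µm/s.

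4. Stop when resistance rises by 8–10%, and release the pressure without applying suction.

5. Record for 1–2 minutes while you play your tones. If the contact is silent, inject 2 or 5 ms current pulses, increasing from 10 to 200 nA until spikes appear. This identifies neurons you would otherwise miss.

6. Electroporate with negative pulses of 0.5–2 ms at 50 Hz for 0.3–2 s, setting the voltage to deliver about 1–1.5 µA.

7. Space sites about 200 µm apart, and note their positions so that you can match cells to recordings.

8. Perfuse after 4–7 days. On limited experience, these settings label about half of confirmed neurons in mice. If you find none, check the plasmid, tip clogging and delivered current.

Make up the complete internal solution for your first gerbil, and use it for both the tone recording and the electroporation.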